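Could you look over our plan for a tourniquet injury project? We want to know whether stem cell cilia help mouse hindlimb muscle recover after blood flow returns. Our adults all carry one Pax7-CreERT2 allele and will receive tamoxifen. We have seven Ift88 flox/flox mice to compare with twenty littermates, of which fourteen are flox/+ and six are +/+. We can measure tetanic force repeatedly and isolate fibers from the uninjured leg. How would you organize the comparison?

Treat this as three groups, with only the six +/+ mice as controls. After tamoxifen, your fourteen flox/+ mice will have a single Ift88 copy in their muscle stem cells, which can be too little for normal ciliation and repair.

Twenty controls sound better than six, but 70% of them would be partial-loss animals. If those had half the knockout deficit, your apparent effect would shrink by 0.7 × 0.5, or 35%. The extra numbers would not repay that loss.

Record force before the tourniquet and one and two weeks afterward, scaling to each animal's starting value. Use the gap between +/+ and flox/flox to plan further litters, allowing about 16(SD/difference)² mice per group for 80% power at 5% significance.

Little evidence exists on the size of the one-copy deficit, so check it in your colony. Stain about 20 uninjured fibers per mouse, from at least four mice per genotype, for PAX7, FOP and detyrosinated tubulin. Count a cilium only when its shaft stains, and compare the percentage of ciliated stem cells per mouse.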